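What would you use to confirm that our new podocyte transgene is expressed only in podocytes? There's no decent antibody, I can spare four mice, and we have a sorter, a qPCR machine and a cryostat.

I'd use fluorescent RNA in situ hybridisation (RNAscope or HCR) on kidney cryosections, plus RT-qPCR on other organs. This shows which cells express the transgene without needing an antibody.

1. Order a probe against sequence unique to the transgene's sense RNA, such as a transcribed vector UTR, and pair it with Nphs1 or Nphs2. Standard RNAscope needs about 300 unique bases, while BaseScope handles shorter targets.
2. Use three transgenics, covering both sexes, and one negative littermate.
3. Perfuse with PBS, then snap-freeze half a kidney and samples of brain, pancreas, heart, lung, liver, spleen and gonad.
4. Fix the remaining kidney in 4% PFA for 24 hours at 4°C, sink it in 30% sucrose and cut 10 µm sections.
5. Score about 30 glomeruli per mouse, checking parietal, mesangial and endothelial cells, then scan the tubules and medulla. Include positive and negative control probes, and put the transgene in far red because tubules autofluoresce strongly in green.
6. Run qPCR on DNase-treated organ RNA with no-RT controls. Keep a piece of each organ in OCT so you can localise any signal without more mice. Ordinary qPCR also detects any antisense transgene RNA, so check an unexpected positive with your strand-specific in situ probe before calling the line leaky.

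Sorting followed by qPCR is a reasonable alternative if the mice already carry a podocyte reporter, but podocyte fragments contaminate other fractions, making weak signals hard to interpret.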